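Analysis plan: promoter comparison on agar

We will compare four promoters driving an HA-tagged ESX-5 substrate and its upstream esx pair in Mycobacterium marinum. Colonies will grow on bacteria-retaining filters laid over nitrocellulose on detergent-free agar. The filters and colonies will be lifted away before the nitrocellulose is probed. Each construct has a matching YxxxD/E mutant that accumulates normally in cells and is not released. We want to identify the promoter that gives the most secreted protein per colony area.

The matching motif mutants will serve as the negative controls.

Such mutants become unsafe controls when intact bacteria are extracted with detergent. For one ESX-5 substrate in M. marinum, motif mutation abolishes release while the protein remains extractable with Genapol, which is why extraction experiments default to deleting the upstream esx pair. Here the bacteria never meet detergent and are removed before probing. Protein must leave the cells and cross a filter to be counted. Any retained pool, whether on the surface or within the envelope, departs with the colonies. Failure of release is exactly the property our control needs.

The work will proceed as follows.

1. We will spot equal volumes of density-matched cultures, placing each intact construct and its mutant on the same filter. Three independent cultures will be used per construct, with positions varied between plates.
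2. All plates will be incubated for the same period and photographed to record colony area.
3. After removing the filters, we will block the nitrocellulose, probe for HA and image all membranes at a common exposure below saturation.
4. Each spot will be integrated, corrected for local membrane background and divided by the area of its colony.
5. The release score will be the area-corrected signal of the intact construct minus that of its matching mutant on the same membrane.
6. Repeated spots from one culture will be averaged, so that the independent culture is the unit of analysis. We will report the individual scores together with the mean and standard deviation for each promoter.

The promoter with the highest mean release score over its motif mutant will be selected for subsequent plate assays.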